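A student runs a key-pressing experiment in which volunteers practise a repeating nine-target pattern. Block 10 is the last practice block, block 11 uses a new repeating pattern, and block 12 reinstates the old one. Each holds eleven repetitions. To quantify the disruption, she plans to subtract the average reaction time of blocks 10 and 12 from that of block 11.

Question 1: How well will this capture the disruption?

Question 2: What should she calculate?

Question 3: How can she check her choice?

Answer 1: It will probably run low. Volunteers start adjusting within two or three repetitions, lowering block 11's average, then spend similarly long readjusting, raising block 12's.

Answer 2: Using correct-trial medians and two-repetition windows, she should calculate initial cost (early block 11 minus late block 10), adaptation (early minus late block 11) and recovery (early minus late block 12).

Answer 3: Evidence for these windows is slim, so she should graph every repetition. A falling curve in block 11 suggests dilution, whereas a flat one favours the more precise whole-block score.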